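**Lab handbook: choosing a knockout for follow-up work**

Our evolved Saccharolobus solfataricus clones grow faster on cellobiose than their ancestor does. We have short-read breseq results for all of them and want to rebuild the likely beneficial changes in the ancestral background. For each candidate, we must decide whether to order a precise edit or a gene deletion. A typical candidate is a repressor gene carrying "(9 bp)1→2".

The usual approach is to copy the reported nine bases, but that may build an allele that never evolved. This organism has active insertion sequences, and breseq can show a whole insertion as just its duplicated target.

1. **Treat target-sized duplications as probable kilobase insertions**, because an unnamed element may separate the copies.
2. **Before ordering, run flanking PCR beside the ancestor, with long extension.** Elements typically add 0.5–2 kb, while true tandem copies barely shift the band.
3. **Match the construct to the result.** A deletion approximates an interrupted gene, whereas a verified tandem duplication needs the precise edit.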